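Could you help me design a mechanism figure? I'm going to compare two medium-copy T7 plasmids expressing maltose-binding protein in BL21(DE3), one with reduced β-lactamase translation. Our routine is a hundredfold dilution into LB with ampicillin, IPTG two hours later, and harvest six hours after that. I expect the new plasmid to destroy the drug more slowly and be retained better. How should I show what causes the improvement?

Start by listing everything your alteration does. Turning down a gene lowers both its product's activity and the expense of making it. Since the two fall together, no amount of comparing old with new under one condition will tell you which matters. You need a condition in which one cannot act.

For you, the activity is ampicillin destruction, and the expense is synthesising and exporting β-lactamase. That expense looks trivial beside T7 expression, so it is easily dismissed. A drug decay curve beside a retention curve would then persuade everyone that selection was responsible. Yet in this system the retention advantage persists, at much the same size, when ampicillin is left out.

So build the figure around the antibiotic-free comparison. Use eight conditions: two plasmids, with or without ampicillin, with or without IPTG. Plate at induction, every two hours until harvest, and next morning. Score retention as the selective count over the plain count, using agar that kills the host but lets each construct plate fully. The weakened marker may need 20 µg/mL, since 100 can kill carriers. Plot the gain with ampicillin next to the gain without it. Only if the second is smaller should your legend invoke selection. If they match, say that the benefit needs no antibiotic and probably reflects a lighter burden.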